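Even on ice, plasma cells release some antibody. I read today that while they are being loaded into nanovials, tiny open particles that catch each cell's secretions, stray antibody crosses the shared liquid and sticks to other vials. Cells that never secreted it then score positive.

Marmosets offer a stranger case. A male can have fluorescent sperm with no detectable fluorescence gene in their DNA. Littermates swap blood stem cells before birth, and immune cells from a transgenic sibling possibly deposit the protein. In both cases, having a product is mistaken for having made it.

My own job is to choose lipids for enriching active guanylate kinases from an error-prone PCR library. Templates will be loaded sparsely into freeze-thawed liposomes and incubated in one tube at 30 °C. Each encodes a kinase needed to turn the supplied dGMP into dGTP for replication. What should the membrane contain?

I too would be treating possession as proof of manufacture, which fails whenever the product can reach a neighbour. Active liposomes are my secreting cells, nucleotide is my antibody, and inactive DNA that replicates is my fluorescent non-carrier. I would have trusted charge to hold nucleotides in, but ordinary phospholipid liposomes do cross-feed, probably by leakage, and that would weaken my enrichment.

Nanovial users intercept stray antibody during loading. My product is made throughout the incubation, so I'll begin by tightening the membrane: DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25.2/8.4/1.4/30 mol%. Since cholesterol helps only partly, I'll prepare active and inactive liposomes separately and combine them 1:1 after the final thaw, with external DNase. Template-specific qPCR will tell me how much more the inactive DNA amplifies in company than alone.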